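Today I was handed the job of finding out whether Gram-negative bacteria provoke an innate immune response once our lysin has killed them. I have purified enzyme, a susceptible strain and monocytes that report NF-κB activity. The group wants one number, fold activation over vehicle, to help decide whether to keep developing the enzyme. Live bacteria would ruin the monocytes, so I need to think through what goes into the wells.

I need sterility without discarding what I am measuring. Cationic lysins may clump inflammatory debris, which would explain why a 0.22 µm membrane can remove the entire signal. My number should therefore come from unfiltered material. I will neutralize leftover enzyme in a 100 µL aliquot, plate it, and incubate at least overnight at 37°C. Any colonies mean repeating with more lysin or fewer bacteria. I will also run a filtered aliquot beside the main sample, only to see what the membrane costs me, because the effect is not established across lysins.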